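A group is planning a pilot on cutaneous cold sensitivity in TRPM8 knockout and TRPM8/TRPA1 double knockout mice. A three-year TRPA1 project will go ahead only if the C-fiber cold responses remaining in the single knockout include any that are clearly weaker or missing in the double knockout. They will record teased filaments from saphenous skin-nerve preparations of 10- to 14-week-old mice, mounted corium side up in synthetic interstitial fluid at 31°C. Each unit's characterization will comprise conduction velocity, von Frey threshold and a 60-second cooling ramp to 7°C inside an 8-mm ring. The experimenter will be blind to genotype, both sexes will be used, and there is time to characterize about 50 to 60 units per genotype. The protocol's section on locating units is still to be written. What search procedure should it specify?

We would ordinarily find receptive fields by prodding with a glass rod, so let us ask what that would give us. It selects mechanically sensitive units, whereas some cold fibers respond poorly or not at all to pressure. We could exclude the very population that depends on TRPA1.

Electrical searching avoids that bias, but the less selective we are, the more of our 50 to 60 places go to fibers that ignore cold. Cold responders are a minority of C-fibers even with TRPM8 present. Purely for illustration, if one in ten responded without it, we would have five or six responses, too few to recognize a weakened subgroup. We do not know the true fraction, so we should not stake three years on its being high.

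Searching with cold fills those places with relevant units, but it has the opposite weakness, because a fiber silenced in the double knockout is never found. The survivors could look alike in both genotypes. We can repair that by counting how many fibers we screened, so that a missing population appears as a lower yield.

How cold should the search be? A mild stimulus would miss high-threshold or weakened responses, while freezing or prolonged cooling risks desensitization and damage. With TRPM8 gone, we want it strong but brief.

I am fairly confident that we should specify a cold search, with no requirement for a mechanical response. For every filament, we apply brief, localized squirts of ice-cold interstitial fluid across the skin in a fixed pattern, identical in both genotypes, and characterize every C-fiber that responds, however weakly. We count the C units on each filament by stimulating the nerve trunk, including filaments with no cold response, and report responders per fiber screened for each mouse. We also allow a fixed recovery at 31°C, say five minutes, before the measured ramp.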